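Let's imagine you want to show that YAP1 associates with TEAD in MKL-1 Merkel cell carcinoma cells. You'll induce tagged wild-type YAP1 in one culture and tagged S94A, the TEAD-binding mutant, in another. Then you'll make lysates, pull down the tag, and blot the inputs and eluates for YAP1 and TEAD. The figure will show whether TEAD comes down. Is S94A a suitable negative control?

Notice that the readout is TEAD on the beads. You're asking about binding, and binding is exactly what this mutation disrupts.

Why might someone who knows these cells hesitate? Because in MKL-1, S94A raises viral T antigen transcripts and large T protein, and wild-type YAP1 lowers them. If you were measuring that repression, starting from the mutant would inflate your answer, and you'd compare each construct with induced GFP.

But no T antigen measurement enters this figure. What you need is a nearly identical bait, with the same tag, on the same beads, that lacks a working TEAD-binding surface. S94A gives you that.

So do the ordinary things. Start with equal amounts of lysate and wash both samples alike. Check that the inputs contain similar amounts of TEAD and that you recover comparable amounts of the two baits. If TEAD comes down with wild type and is largely missing with S94A, conclude that YAP1 associates with TEAD through that surface. Go ahead with S94A as your negative control.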